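A pale well in a competitive vaccine assay seems to mean plenty of antigen. However, the preservative thimerosal also lowers the signal, possibly by harming the coating antigen or antibody, so potency can be overstated against a standard that lacks it.

Undiluted DNA from sheep nasal swabs seems the surest way to find a mycoplasma. Yet it can inhibit PCR so badly that a tenfold dilution finds more carriers. In each case, something arriving with the sample upsets the expected link between amount and signal.

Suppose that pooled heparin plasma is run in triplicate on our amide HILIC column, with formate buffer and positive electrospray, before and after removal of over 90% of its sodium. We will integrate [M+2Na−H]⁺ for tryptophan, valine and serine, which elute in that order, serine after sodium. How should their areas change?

These preparations differ in a constituent that impairs detection. Sodium hampers the spray as swab material hampers PCR, but it is also needed for the adduct. Removing it pulls the area both ways, and predicting a universal fall could make successful desalting look like contamination. Which pull wins is an empirical matter, and the evidence is limited.

1. Locate the sodium band at m/z 226.95, and confirm that desalting shrinks it.
2. Expect serine's adduct to grow. Polar amino acids eluting after sodium are probably limited more by suppression than by sodium supply.
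3. Expect decreases only for the earliest, least polar amino acids, here tryptophan. Valine may not change.
4. Measure the size of each change from absolute areas in matched extracts, keeping protonated ions and adducts separate.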